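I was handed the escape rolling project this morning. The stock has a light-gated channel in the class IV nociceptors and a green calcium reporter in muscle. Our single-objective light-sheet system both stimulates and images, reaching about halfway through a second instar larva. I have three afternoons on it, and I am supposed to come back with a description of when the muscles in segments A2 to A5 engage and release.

My first instinct is to collect ten rolls in each direction and assume that covers everything. But direction does not tell me which phase faces the lens. These animals roll toward nociceptive input, and mine arrives from the lens, so I could balance directions perfectly and still have about sixteen contracting views out of twenty.

That suits the engagement question. I will record at 60 frames per second and mark onsets only in contracting views, when a muscle brightens and shortens. Losing it in the crowded bend tells me nothing about release.

Release will set my schedule. Eight relaxing views would cost about 48 rolls, so I will ask today whether we have a Goro driver. Activating those command neurons should give me access to both views.

My log needs separate columns for direction and visible phase, filled in before I reject anything, and I will keep the views apart during analysis. The evidence behind the expected ratio is narrow, so I will revise the budget after the first afternoon's tally.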